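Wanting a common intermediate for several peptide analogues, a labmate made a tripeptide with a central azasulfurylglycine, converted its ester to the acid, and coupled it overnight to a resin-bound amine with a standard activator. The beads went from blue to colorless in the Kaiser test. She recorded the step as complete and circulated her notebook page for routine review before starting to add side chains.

The sulfonyl-bound hydrazide nitrogen still carried hydrogen when she activated the acid. Such fragments can donate mostly their N-terminal residue, which silences the Kaiser test equally well. Evidence comes from one peptide family, so she should check cleaved material by LC-MS for a deficit of 94 Da plus the fragment's last residue.

If that species dominates, she should rebuild with Fmoc on that nitrogen. The N-terminal Alloc tert-butyl ester needs 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane, spending one hour at 0 °C and eighteen at room temperature. Chromatography and ninety minutes in 1:1 TFA/dichloromethane provide the acid. She should couple it to fresh resin with DIC and HOBt (1.25 equivalents of all three, DMF, eighteen hours) and cap with acetic anhydride.

Once LC-MS confirms intact incorporation, two thirty-minute washes with 20% piperidine/DMF will free the nitrogen while sparing Alloc. Side chains can then go on over eighteen hours in DMF, using three equivalents each of arylmethyl bromide and 40% aqueous tetraethylammonium hydroxide.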